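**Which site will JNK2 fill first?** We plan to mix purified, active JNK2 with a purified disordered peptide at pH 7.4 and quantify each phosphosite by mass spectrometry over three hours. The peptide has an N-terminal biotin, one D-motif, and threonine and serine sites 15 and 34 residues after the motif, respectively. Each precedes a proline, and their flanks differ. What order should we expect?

**Best answer:** People usually ask about phosphatases erasing the early product, but with purified components that is unlikely.

Notice instead that your sites differ in location and in local sequence at once. An enzyme held on a floppy chain may reach several targets about equally well, leaving their chemistry to set the pace. Calling position 15 the early site because it is closest could therefore give you the wrong order, or the right order for the wrong reason.

With JNK1, spacing has little effect between about 13 and 43 residues downstream of the motif, although upstream sites are strongly suppressed. Serine reacts faster than threonine, and favourable flanks can overturn that advantage. So I lean towards your serine, but unequal flanks prevent a firm prediction. Results from other labs are mixed, and extending this to JNK2 is only a suspicion.

To settle it, fit a separate rate constant for each site, and then make three variants. Exchange the two sites together with their flanks, move the D-motif alone, and exchange just the acceptors. If JNK2 behaves like JNK1, the faster rate should travel with its segment and barely respond to the motif's move. The third variant should tell you whether acceptor or flanks dominate.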